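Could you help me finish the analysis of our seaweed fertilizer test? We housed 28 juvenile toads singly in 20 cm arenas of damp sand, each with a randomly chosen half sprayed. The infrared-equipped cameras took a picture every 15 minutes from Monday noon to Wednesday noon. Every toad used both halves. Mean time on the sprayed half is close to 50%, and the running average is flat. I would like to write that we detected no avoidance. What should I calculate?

Reduce each toad's pictures to a single percentage, because the animal is your independent replicate. Leave out positions within a 2.5 cm strip at the border, then calculate 100 × sprayed positions / (sprayed positions + clean positions). Compare the 28 values with 50% using a Wilcoxon signed-rank test, and give the median, a confidence interval and a plot of the individuals.

An even split can mislead when filming stops after an hour or so, before toads have moved around and chosen where to rest. Even a tight interval then says nothing about later avoidance. Your cameras ran from Monday to Wednesday, covering two complete days and nights, with both halves visited and a stable average. That concern does not apply, and you need no further recording. Pictures 15 minutes apart are also ample for estimating occupancy.

If the test shows no departure from 50%, go ahead and write that no avoidance was detected over 48 hours on sprayed sand. Read the interval in the ordinary way, as showing how large a preference remains compatible with your data under those conditions.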